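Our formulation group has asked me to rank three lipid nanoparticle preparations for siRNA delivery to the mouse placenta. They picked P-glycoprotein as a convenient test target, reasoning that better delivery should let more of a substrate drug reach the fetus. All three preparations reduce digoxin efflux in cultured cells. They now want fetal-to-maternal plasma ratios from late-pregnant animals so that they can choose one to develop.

If I carry digoxin over from culture, all three could look useless. In the animal, this slim, poorly permeating drug seems to dodge the transporter by using gap junctions across the two syncytial layers that sandwich it.

I'll rank them with paclitaxel infused to a plateau, since its bulk and lipophilicity favour the membrane route. For each preparation, I'll measure binding by equilibrium dialysis and divide free fetal concentration by free maternal concentration. That shortcut is only inferred, so I'll include knockouts to see what complete silencing would look like.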